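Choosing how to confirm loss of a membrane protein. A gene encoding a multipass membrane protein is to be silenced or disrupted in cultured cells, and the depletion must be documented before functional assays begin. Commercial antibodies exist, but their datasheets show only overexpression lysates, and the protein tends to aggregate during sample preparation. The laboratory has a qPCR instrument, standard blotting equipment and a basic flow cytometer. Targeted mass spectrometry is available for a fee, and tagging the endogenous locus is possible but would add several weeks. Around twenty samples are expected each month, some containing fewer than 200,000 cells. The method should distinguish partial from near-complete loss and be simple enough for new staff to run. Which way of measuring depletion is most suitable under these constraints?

RT-qPCR is the most suitable routine method for silencing, backed by one round of targeted mass spectrometry to establish that protein loss follows transcript loss. It works well below 200,000 cells, is unaffected by aggregation, readily separates 70% from 95% depletion and is easy to teach.

Extract RNA with a micro-scale column and DNase, and reverse transcribe a fixed amount, such as 100 to 200 ng. Use exon-spanning primers with 90 to 110% efficiency, two stable reference genes, and non-targeting and no-RT controls. A shift of about 1.7 cycles means 70% loss, and 4.3 cycles means 95%. Check the raw Ct in control cells first, because normalisation hides a faint baseline. A value in the mid-thirties leaves no room to measure such shifts and may mean that you need a better-expressing line.

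For the mass spectrometry, submit scaled-up control, partial and strong knockdown samples in triplicate, harvested when the functional assay would run, since membrane proteins can outlast their mRNA by days. Ask for two or three unique peptides from the soluble regions, and confirm detection in control cells first.

Other methods are better in particular cases:

- For CRISPR disruption, replace qPCR with amplicon sequencing or Sanger trace deconvolution, because edited transcripts can persist. Confirm protein loss once per line by mass spectrometry.
- Flow cytometry becomes the best routine assay if an antibody recognises an extracellular epitope and its signal disappears in a verified knockout. It needs few cells and distinguishes uniform partial loss from a mixed population. Detach cells without trypsin.
- Endogenous tagging, for example with HiBiT if a luminometer is accessible, repays the delay for a long project in one line, or when mRNA and protein disagree. The tagged protein's function needs checking.

Western blotting is the weakest choice, because the antibodies are unproven at endogenous levels and aggregation undermines quantification. If a blot is required, warm samples at 37 °C for 30 minutes instead of boiling, and include a knockout control.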